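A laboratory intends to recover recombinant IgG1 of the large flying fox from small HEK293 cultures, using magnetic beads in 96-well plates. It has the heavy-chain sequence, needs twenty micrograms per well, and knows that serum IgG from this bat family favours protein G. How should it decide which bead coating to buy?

The available evidence describes many molecules together, whereas the purchase concerns only one. Collective measurements can bury individual exceptions, so the serum preference might lead the laboratory to reject a workable coating. Recombinant black flying fox IgG1 is such an exception, purifying on protein A as well as G, probably because one subclass differs from the serum mixture. That explanation is untested, and binding in the large flying fox remains a prediction.

The laboratory should decide from its own Fc, aligning it with human IgG1 at the CH2–CH3 contact sites for both proteins. If the protein A contacts are mostly preserved, it should test those beads below capacity, eluting at pH 3.0 and neutralising promptly. Heavy chain should move from the supernatant into the eluate. If much intact antibody stays in solution, it should try protein G before ordering.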